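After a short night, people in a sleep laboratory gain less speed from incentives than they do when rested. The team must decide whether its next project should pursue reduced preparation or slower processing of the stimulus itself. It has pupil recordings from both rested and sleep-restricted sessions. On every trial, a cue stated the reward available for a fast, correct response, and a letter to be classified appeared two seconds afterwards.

Suppose last-moment preparation starts a delayed pupil ramp at t₀, so that size p = b + k(t − t₀). Averaging its first T seconds gives b + kT/2. With T short, drift in b can swamp the effort term despite pre-cue correction, misdirecting the project.

Estimate k directly instead. Minimising squared error gives k = Σ(t − mean t)(p − mean p) / Σ(t − mean t)². Fit from about −0.7 to +0.3 seconds around the letter (+0.2 if brightness changes), checking these tentative limits by shifting them. A smaller reward effect on k after sleep restriction favours pursuing preparation.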